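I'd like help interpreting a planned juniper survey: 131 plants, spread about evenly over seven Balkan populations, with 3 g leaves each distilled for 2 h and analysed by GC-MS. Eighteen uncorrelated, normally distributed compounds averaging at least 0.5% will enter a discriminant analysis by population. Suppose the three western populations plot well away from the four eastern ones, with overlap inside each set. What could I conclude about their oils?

Let's start with what the analysis could draw from noise. It knows the population labels and can weight 18 compounds to pull them apart, so some separation is guaranteed. But we have 131 plants, about 19 per population, leaving 124 within-population degrees of freedom. With no real differences, an average axis would put about 6/130, or 5%, of its variance between populations, and the best fitted axis roughly a quarter. That gives us heavily overlapping clouds.

Now we draw two clouds well apart, say four within-group standard deviations. That needs about 80% of the axis variance to lie between groups, far beyond the chance fit. The analysis was also never told which populations were western, yet the split follows geography. Overfitting is therefore a poor explanation, and leave-one-out classification should confirm this.

Could distillation create the split? Two hours with 3 g may under-recover heavier constituents, but the same procedure applies to every plant. It defines the oil we are comparing and gives us no reason to expect an east-west artefact, assuming comparable collection and handling.

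We could conclude that the sampled western and eastern populations really differ in leaf-oil composition, forming two regional chemical groups, with much weaker differentiation within each on the plotted axes. The loadings and regional compound means will tell us which constituents carry the difference. Overlap does not make populations within a region identical, and the survey alone cannot say whether the regional difference is inherited or environmental.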